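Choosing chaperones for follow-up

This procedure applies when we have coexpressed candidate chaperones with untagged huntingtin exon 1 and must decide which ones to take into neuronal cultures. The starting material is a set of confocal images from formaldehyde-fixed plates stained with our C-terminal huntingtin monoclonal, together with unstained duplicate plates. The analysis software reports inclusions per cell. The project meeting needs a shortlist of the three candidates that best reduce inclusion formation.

1. Hold the ranking until a second epitope has been checked. C-terminal antibodies tend to label rims and can miss inclusions, so altered epitope availability could pass for reduced aggregation.
2. Co-stain the duplicates with our antibody and one against the pure proline repeats, from another host species. The latter can label interiors, although it also misses some inclusions.
3. Omit retrieval, which may alter the differences being tested. Include untransfected wells to establish background.
4. Try several repeat clones on our construct, because performance varies with glutamine length.
5. Compare both channels along lines through inclusion centers. A ring filled by the other antibody argues against general antibody exclusion. Rings with every clone leave the cause open.
6. Count inclusions visible in either channel, recording each as ringed, filled or unlabeled for each antibody. Rank candidates on this combined count, since neither channel is complete.
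7. Compare the combined and original counts for each candidate, because the undercount has no established size. Do not rank by brightness, which does not directly measure protein amount.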